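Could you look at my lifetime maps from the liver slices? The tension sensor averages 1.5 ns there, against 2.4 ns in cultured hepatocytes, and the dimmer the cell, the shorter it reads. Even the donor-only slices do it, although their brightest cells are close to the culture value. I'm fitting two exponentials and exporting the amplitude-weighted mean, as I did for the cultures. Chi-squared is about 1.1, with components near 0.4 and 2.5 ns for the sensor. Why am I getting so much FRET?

Most of that apparent FRET is probably liver autofluorescence. Donor-only slices can't undergo sensor FRET, and a short-lived background matters more the dimmer the cell. Amplitude weighting exaggerates it: equal amplitudes at 0.4 and 2.5 ns average about 1.5 ns, although the short component supplies only 14% of the photons. A good chi-squared can't identify its source.

Estimate the fast lifetime from each whole field, fix it when fitting each cell's pooled photons, and report only the long lifetime. Strong FRET can also decay quickly, so image unlabelled slices with identical settings to confirm the source. If their decay is more complex, include it as a fixed-shape background with free amplitude, or separate it on a phasor plot. The correction is working when donor-only lifetime stops depending on brightness.

Otherwise, keep only cells at least ten times brighter than background and compare intensity-weighted lifetimes with brightness-matched donor-only cells. Either way, reanalyse the cultures likewise. Next time, try a narrower donor filter and longer-wavelength excitation to reduce the background.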